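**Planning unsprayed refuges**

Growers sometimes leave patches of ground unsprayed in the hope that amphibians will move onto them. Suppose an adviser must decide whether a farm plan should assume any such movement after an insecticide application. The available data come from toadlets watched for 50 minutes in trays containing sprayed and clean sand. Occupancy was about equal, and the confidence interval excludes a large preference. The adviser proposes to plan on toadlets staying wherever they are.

That assumption is not yet supported. Toadlets may remain still at first and choose resting places much later, so a product that scores near 50% initially can score a quarter or less over a day. The interval applies only to the 50 minutes observed.

Before deciding, repeat the test for about 24 hours, with infrared light at night and preferably more than 16 animals. Duration matters far more than scoring frequency, and a position every 15 minutes usually serves. Omit a strip along the boundary, calculate 100 × treated time / (treated time + clean time) for each animal, and compare with 50% by a Wilcoxon signed-rank test. Check that both sides were visited, and prolong recording if hourly and cumulative plots show continuing drift. No minimum duration has been established, and the evidence covers only one species on sand.

Until then, the plan should list avoidance as unknown. A positive result would justify investigating movement into refuges on real soil, but would not itself show that they protect toadlets.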